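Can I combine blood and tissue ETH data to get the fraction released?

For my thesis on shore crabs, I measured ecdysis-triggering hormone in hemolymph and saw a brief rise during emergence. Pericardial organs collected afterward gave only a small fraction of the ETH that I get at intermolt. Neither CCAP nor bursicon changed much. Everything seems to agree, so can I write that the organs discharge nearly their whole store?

Those data cannot support that claim unless you verified that the organs were complete. Most ETH lies on the anterior and posterior bars, which are easily left behind when molting makes the tissue delicate and transparent. Dissection alone can make about 95% seem to vanish. CCAP and bursicon run through the whole organ, so neither shows that you recovered the ETH-rich parts.

Your hemolymph rise does support release, provided the signal co-elutes with synthetic ETH on HPLC. Multiply concentration by hemolymph volume, remembering that 1 nM is 1 pmol/ml. A 2 nM peak in, say, 5 ml means 10 pmol circulating. That tests whether the stores could supply the peak, but it ignores clearance and gives no fraction released.

To test depletion, which remains unsettled, collect organs immediately before and after ecdysis. Accept them only if the bars are intact before extraction, and list exclusions by stage. Stain a few others for emptied terminals, and compare trimmed with whole intermolt organs to gauge the artifact. Meanwhile, present recovered amounts per organ or pair, explain that tissue loss could account for the difference, and quote no percentage.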